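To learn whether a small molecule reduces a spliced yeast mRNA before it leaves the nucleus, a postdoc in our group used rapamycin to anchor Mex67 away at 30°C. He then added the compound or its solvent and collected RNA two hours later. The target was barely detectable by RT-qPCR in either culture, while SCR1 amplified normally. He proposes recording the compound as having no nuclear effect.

That entry would be premature, since a solvent control at the detection limit cannot reveal a further decrease. Anchor-away avoids heat, but it still strands mRNA in the nucleus, where the exosome can break it down. The block may have removed the very signal he meant to study.

He should delete RRP6 in the anchor-away strain, following the logic of mex67-5 rrp6Δ. Next he should sample solvent-treated cells at about 15, 30, 60 and 120 minutes after rapamycin. The right harvest is the first at which earlier cytoplasmic mRNA is mostly gone and enough spliced RNA remains to show a severalfold fall. At that time, the compound's effect is 1 − S(compound)/S(solvent), where S is spliced RNA relative to SCR1 in the same strain.

Applying this to anchor-away is an inference from limited evidence on which labs do not all agree. He should confirm that the deletion restores the solvent signal and that the RNA is nuclear by in situ hybridisation. If the signal stays low, a nuclease such as Rat1 may be responsible, and the compound's nuclear effect remains unknown.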